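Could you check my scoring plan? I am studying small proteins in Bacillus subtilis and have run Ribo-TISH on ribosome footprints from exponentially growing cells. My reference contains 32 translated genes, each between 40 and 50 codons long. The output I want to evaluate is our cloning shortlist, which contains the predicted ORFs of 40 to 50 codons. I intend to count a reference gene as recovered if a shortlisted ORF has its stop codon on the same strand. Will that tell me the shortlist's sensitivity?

Join the two lists on chromosome, strand and stop coordinate, just as you propose. Make sure that both files follow the same convention about including the stop codon, count each matched gene once, and divide by 32.

Stop matching becomes misleading when a prediction can be far shorter than its gene. Ribo-TISH often reports little fragments within bacterial genes, and an in-frame fragment inherits the gene's stop. In that situation, you would need substantial overlap in both directions, conventionally 70%, before crediting a match.

Your length ranges already exclude that possibility. Every gene and every shortlisted ORF has 40 to 50 codons, so when two share a stop, the shorter covers at least 40/50, or 80%, of the longer. Adding a 70% overlap requirement could not remove any of your matches, and the common stop also establishes the frame.

Report the result as the shortlist's sensitivity for genes in this size range. It does not establish their exact start codons, but it answers the question you asked.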